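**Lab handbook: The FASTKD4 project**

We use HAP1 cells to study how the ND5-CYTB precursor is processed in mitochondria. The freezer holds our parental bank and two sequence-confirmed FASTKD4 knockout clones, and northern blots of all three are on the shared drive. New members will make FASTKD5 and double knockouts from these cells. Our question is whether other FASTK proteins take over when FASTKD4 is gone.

Measure all six FASTK members in our parental bank before ordering guides or interpreting the existing blots. Unedited HAP1 can have no detectable FASTKD2. This is unexplained and is not seen in every laboratory, so published data cannot settle it for our vials.

1. **Run RT-PCR and immunoblots beside an expressing line.** Use 143B for FASTKD2, and load both total lysate and enriched mitochondria with a mitochondrial loading control. An empty lane is informative only when the positive control works. Extra clones and rescue cannot replace this step, because all descend from the same bank.

2. **Change course if an intended target is absent.** Use a line that expresses it, or add the gene and compare with empty vector. Disrupting a silent gene would make it look unnecessary.

3. **Record any absent paralog.** Without FASTKD2, our FASTKD4 clones would lack two members, and our compensation claims would cover only those expressed. Restore it in both parent and clones, or remake the knockout in a line expressing both genes. A weaker phenotype after restoration supports compensation. The size of any bias is unknown.

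4. **Repeat the blots after every edit and rescue.** Include MRPP1 and ELAC2, which can fall along with FASTKD3 when FASTKD5 is lost. Watch for increases too. Either change may contribute to the phenotype, and rescue should reverse it.

5. **Score precursor and mature RNA for each transcript in singles and doubles.** Relationships differ by transcript. FASTKD4 and FASTKD5 both contribute to ND5-CYTB processing, whereas FASTKD3 and FASTKD4 move ND3 mRNA in opposite directions.

6. **Assay mitochondrial translation before reporting a functional defect.** ND5 synthesis can continue normally with very little mature message.

If the bank expresses the whole family and editing leaves the others unchanged, interpret each single knockout in the usual way.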